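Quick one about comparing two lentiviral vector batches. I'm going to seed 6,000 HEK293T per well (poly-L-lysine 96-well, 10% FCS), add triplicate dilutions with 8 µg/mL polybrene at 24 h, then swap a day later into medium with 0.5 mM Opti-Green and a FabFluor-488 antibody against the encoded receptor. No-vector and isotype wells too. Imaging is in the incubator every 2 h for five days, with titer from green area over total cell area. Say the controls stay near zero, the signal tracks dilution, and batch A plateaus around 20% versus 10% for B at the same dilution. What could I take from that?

What the camera measures is the area where labelled antibody is concentrated enough to pass a threshold, with Opti-Green suppressing the background from free label. So I want to know what would turn green if neither batch transduced anything.

Dead cells come to mind first, since they can autofluoresce, take up antibody and count towards total area. Death from polybrene or crowding would show in the no-vector wells, though, and nonspecific staining from a toxic batch would show in isotype wells given that vector. To explain the gap, dead cells would have to turn about a tenth of the cell area green while those controls stayed near zero, or roughly double B's total area. Both are unlikely and would be obvious in the phase images.

Receptor protein carried in on particles or vesicles could also bind antibody specifically and track dilution. But the inoculum is removed, and carried-over protein should fade as cells divide. Without transduction I would expect an early, declining signal, whereas a sustained plateau points to expression by the cells.

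I also wonder whether the plateau hides saturation. At 10% and 20% positive, most transduced cells should have one integration, and the response to dilution supports a usable range. Area only approximates cell fraction, so I would read the plateau at similar confluence, before the cells pile up.

I would take batch A to have about twice the functional titer of B on HEK293T under these conditions. A Poisson correction gives roughly 0.22 versus 0.11 transducing units per cell, a ratio of about 2.1. For approximate titers per mL, I would multiply those values by the cell number when vector was added and by the dilution factor, then divide by the inoculum volume in mL.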